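Picture Pseudomonas growing with p-coumarate as its only food. You repress genes needed to digest it, and growth slows. Oddly, starting repression at inoculation can slow it less than starting once growth is under way. Possibly the early start gives weakly repressed cells the chance to fill the flask.

Now picture dividing T cells carrying an HIV reporter. Integrated copies become scarcer over a week, probably because cells expressing viral genes fall behind, while silent copies persist. In both cases, the cells that feel a handicap least seem to end up supplying the measurement.

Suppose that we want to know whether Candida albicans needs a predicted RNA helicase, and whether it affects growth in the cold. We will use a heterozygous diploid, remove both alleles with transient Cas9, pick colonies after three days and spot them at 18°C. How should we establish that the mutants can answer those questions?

Those three days are our flask. If deletion hurts, the colonies will come from whichever cells can bear it. The bacteria may manage without genetic change, but Candida nulls can carry a lasting one: loss of heterozygosity across most of a chromosome, which possibly permits their survival. It can recur in every independent, PCR-confirmed clone. So agreement won't tell you that the parent can spare the helicase, or that the deletion explains the cold phenotype. Thousands of newly homozygous variants could push that either way.

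Changing the assay day won't undo this. Sequence the immediate parent, all nulls, and single-allele deletions and other edits made by the same method. Plot allele fractions at the parent's heterozygous sites, watching for 0.5 turning into 0 or 1, since depth alone can look normal. Tracts found only in nulls, especially with a shared haplotype, suggest selection. If every null has a large one, leave essentiality open, shut off a covering copy in a verified heterozygous background, and sequence any survivors.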